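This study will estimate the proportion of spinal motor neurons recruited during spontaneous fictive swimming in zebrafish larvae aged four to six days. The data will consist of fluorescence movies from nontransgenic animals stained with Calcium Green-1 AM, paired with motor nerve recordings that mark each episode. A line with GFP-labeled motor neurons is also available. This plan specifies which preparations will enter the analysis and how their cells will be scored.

Which cells appear in these movies depends on where dye is applied: bathing intact muscle labels mainly motor neurons, probably through their peripheral axons. We will therefore include only larvae skinned bilaterally at midbody under anesthesia, incubated in about 40 µM dye for a full hour in darkness, and thoroughly washed. Preparations with stripped muscle or exposed cord will be excluded, because severed axons could remove motor neurons from the denominator while direct staining could add interneurons.

Background-subtracted traces will be converted to ΔF/F = (F − F0)/F0, with F0 averaging ten resting frames. Recruitment will be the fraction of labeled somata exceeding 10% per episode, summarized by larva. We will check that threshold against interswim noise and retain silent cells.

We anticipate labeling upward of four fifths of local motor neurons, with few sensory or other cells. Because that expectation rests on limited evidence from a substitute dye, we will load GFP larvae identically with Rhod-2 AM and report both coverage and the off-target fraction. Equivalent distribution of Calcium Green remains an assumption.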